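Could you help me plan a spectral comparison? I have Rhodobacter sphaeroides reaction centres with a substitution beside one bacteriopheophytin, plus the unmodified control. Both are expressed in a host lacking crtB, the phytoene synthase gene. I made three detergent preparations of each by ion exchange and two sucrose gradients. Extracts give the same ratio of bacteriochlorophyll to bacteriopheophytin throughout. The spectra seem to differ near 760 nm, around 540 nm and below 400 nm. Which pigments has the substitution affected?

You can subtract the spectra of the preparations you already have. Differences at 350–520 nm need extra care when complexes come from cells that make carotenoids, because loosely attached carotenoid can follow two samples through purification in unequal amounts. In that case I would run another gentle gradient and see which features survived. Your host lacks phytoene synthase, so it makes no carotenoid to carry over, and that test would only cost you material.

First, dilute all six preparations in the same buffer to an absorbance near 0.8 at 800 nm. Let them rest in the dark so that the primary donor is in the same reduced state in each.

Second, record from 350 to 1000 nm with a weak measuring beam, using blanks matched for detergent and sucrose. Correct every baseline in the same way.

Third, put the spectra on a common scale. Your extracts support equal pigment counts, so divide each spectrum by its area over 700–950 nm. An area is safer than the height of a single peak, which can change when a band moves.

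Fourth, average each set and subtract control from mutant. Also subtract the individual controls from one another to see how large a difference preparation alone produces.

Finally, interpret the features that exceed that variation. Adjacent positive and negative lobes indicate a band shift, and a positive lobe on the longer-wavelength side means that the mutant band has moved to the red. Changes near both 540 and 760 nm point to bacteriopheophytin, which fits the position of your substitution. Check 800 and 865 nm for effects on the accessory bacteriochlorophylls and the special pair. Include the changes below 400 nm too, although the overlapping Soret bands there make them less useful for identifying an individual pigment.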